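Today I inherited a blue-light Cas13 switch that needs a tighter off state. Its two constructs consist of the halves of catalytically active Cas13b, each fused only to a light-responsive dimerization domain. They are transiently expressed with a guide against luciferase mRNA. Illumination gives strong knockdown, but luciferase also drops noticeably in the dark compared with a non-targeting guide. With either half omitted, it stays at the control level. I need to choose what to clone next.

Most people would start with another split site or a dimerizer that binds less in darkness. I would hesitate if one half carried an intact hyperactive ADAR2 domain, because that enzyme can edit a reporter without a guide when overexpressed, making variant choice the priority.

These constructs contain no deaminase, however, and their activity requires both halves. Dark reassembly is therefore the sensible explanation. I will go ahead with alternative split sites and dimerizers, compare each against a non-targeting guide, and keep the pair that spares luciferase in darkness while still knocking it down under illumination.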